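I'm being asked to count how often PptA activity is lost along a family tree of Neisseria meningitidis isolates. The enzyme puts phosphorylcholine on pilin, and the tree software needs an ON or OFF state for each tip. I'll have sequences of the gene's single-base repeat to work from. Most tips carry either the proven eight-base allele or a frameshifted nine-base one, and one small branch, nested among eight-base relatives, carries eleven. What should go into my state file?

That eleven-base branch is the part I need to get right. Its frame is intact, but meningococcal PptA adds no detectable phosphorylcholine to pilin at that length. If I coded states by frame, the branch would look just like its active neighbours and I would miss a loss of activity. I'll keep frame in a separate column and give the software the functional calls. Eight goes in as ON, nine and eleven go in as OFF, and I'll reconstruct the losses from that file.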